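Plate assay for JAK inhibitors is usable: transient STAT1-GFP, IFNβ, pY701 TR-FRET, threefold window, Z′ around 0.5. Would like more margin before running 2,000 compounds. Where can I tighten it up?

Your biggest gain is probably dropping transient STAT1-GFP, which adds variability. In some systems, overexpression also produces pY701 without IFN and narrows the window, so check whether unstimulated wells read above a matched Y701F control.

1. Try endogenous STAT1 in HeLa or A549 cells. If GFP is your FRET acceptor, use a stable pool sorted for low expression, or switch to a two-antibody kit. Failing that, transfect less DNA in bulk and freeze one batch.
2. Titrate cell number, compare 15, 30 and 45 minutes of stimulation, and use IFNβ near its EC80 to preserve inhibitor sensitivity.
3. Dispense IFN and lysis buffer with matched timing, equalize DMSO, and rest freshly seeded plates at room temperature for 30 minutes to reduce edge effects.

Validate on three days with 16 wells each of DMSO and 1 µM ruxolitinib, both stimulated. With Z′ consistently around 0.6, I'd screen.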